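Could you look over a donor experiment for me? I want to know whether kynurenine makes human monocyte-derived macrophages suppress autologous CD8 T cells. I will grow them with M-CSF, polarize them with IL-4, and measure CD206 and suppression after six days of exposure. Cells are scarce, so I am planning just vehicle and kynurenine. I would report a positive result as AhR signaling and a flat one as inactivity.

Save cells for a later harvest. In GM-CSF-grown mouse macrophages, kynurenine does little until days 9–10 and must be metabolized to work. Your human cells may keep another schedule, so follow its product quinolinate in the medium and let that guide the timing. Compare vehicle, kynurenine and quinolinate, starting at 20 µM each, with and without the KMO inhibitor UPF648. Check viability and that the inhibitor lowers quinolinate production. Losing kynurenine's effect while retaining quinolinate's shows that conversion is required. Book day 6 and, provisionally, day 10 before drawing either conclusion.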